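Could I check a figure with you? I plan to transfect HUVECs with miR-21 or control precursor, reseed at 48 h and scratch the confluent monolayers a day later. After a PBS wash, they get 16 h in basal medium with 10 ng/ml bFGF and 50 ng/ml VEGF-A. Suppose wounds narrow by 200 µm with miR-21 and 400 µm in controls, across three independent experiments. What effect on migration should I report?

The wounds narrow by 200 µm with miR-21 and 400 µm in controls, a ratio of 0.5. Because two edges contribute, each advances 100 or 200 µm, giving average speeds of about 6 and 12.5 µm per hour. These are plausible for stimulated HUVECs. The comparison assumes that a gap remains in the controls at 16 h, since complete closure would understate the difference.

The main alternative is that miR-21 slows division, which could contribute to closure because bFGF and VEGF-A are mitogens. To explain the result alone, however, division would have to supply half of the control closure and be abolished by miR-21. The cells start as a confluent, largely contact-inhibited monolayer and spend only 16 h in basal medium with growth factors. HUVECs take roughly a day or more to double even in complete medium, and quiescent cells released at the edge would need most of the assay just to reach S phase. Some already cycling cells will divide, but they are unlikely to supply 200 µm of closure. Any earlier growth difference is also largely offset by reseeding and scratching both groups at confluence.

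The result can be reported as an approximately 50% reduction in migration with miR-21 relative to control precursor, measured as scratch closure over 16 h under bFGF and VEGF-A stimulation. The figure should show the 200 and 400 µm values as reductions in total wound width, with the spread across the three experiments.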